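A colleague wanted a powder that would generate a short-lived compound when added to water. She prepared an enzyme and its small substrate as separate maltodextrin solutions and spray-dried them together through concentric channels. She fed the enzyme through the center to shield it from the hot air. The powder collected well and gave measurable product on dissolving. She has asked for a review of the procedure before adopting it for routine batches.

The channel assignment should be revisited first. It guards against enzyme damage, but under mild drying in maltodextrin the larger risk is usually reaction inside the droplet. A small substrate diffuses quickly and probably reaches the core while the enzyme there is still wet and active. Unstable product formed at that stage can be gone before use. For alliinase and alliin, expect this layout to cost a fifth or more of the yield, which merely detecting product would never reveal.

She should make a batch with substrate inside and enzyme outside, where the droplet solidifies first. Reasonable starting conditions are 3% maltodextrin and 2.5 mL/min for each feed, a 120 °C inlet, and an outlet at or below 50 °C. She should then assay both batches against a blend of separately dried enzyme and substrate at matching loadings. A good batch will equal the blend.

Keeping both layouts in the check matters because the evidence is narrow. The advantage may disappear with a slow reaction, similarly sized reactants, or an enzyme easily damaged at the droplet surface.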